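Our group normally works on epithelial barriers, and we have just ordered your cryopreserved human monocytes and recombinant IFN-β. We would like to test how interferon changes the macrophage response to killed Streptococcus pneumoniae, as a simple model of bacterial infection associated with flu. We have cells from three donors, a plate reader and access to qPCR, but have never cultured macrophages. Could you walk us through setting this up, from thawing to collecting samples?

I'd differentiate the monocytes for a week in M-CSF, prime overnight with IFN-β to mimic the preceding viral infection, then add the bacteria. You'll also need human M-CSF and ELISA kits.

1. Thaw quickly at 37°C, dilute slowly into warm RPMI with glutamine and 10% heat-inactivated, low-endotoxin FBS, and spin at 300 g for 10 minutes.
2. Count viable cells and seed in 50 ng/ml M-CSF, using 100,000 per well in 96-well plates (200 µl) for cytokines and 500,000 in 24-well plates (1 ml) for RNA. Use your final assay plates, since macrophages are hard to detach and barely multiply.
3. Replace half the medium on day 3, including fresh M-CSF. By day 6, expect larger, adherent cells, both round and elongated.
4. On day 6, add fresh medium with or without IFN-β for 18 hours. Start at 100 and 1,000 U/ml, converting from the lot's specific activity.
5. Add killed pneumococci at about 10 per cell, leaving the interferon in. For each donor, run untreated, interferon alone, bacteria alone and both in triplicate, with 10 ng/ml LPS as a positive control.
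6. Lyse the RNA wells at 4 hours. Measure TNF, IL6, IL1B and two reference genes, plus MX1 to confirm that the interferon worked.
7. Collect supernatants at 24 hours, spin and freeze aliquots at −80°C for TNF, IL-6 and IL-10 ELISAs. Check the remaining cells with resazurin so that cell loss isn't mistaken for suppression.

Pilot 1, 10 and 50 bacteria per cell first, choosing a submaximal dose and finding your ELISA dilutions. Use one bacterial batch throughout. Heat killing inactivates pneumolysin, so little secreted IL-1β is normal. If LPS works but the bacteria do little, try opsonising with pooled human serum or using an unencapsulated strain.

Keep the pretreatment time fixed. In mouse macrophages given M. tuberculosis, IFN-β can raise IL-12p40 and TNF when added well ahead but lower them when added at infection. Your system may differ, so if cells allow, include wells given interferon and bacteria together.

Compare each donor with their own control, as responses often differ severalfold. Three donors will show a trend, but you'll probably need six or more to confirm it.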